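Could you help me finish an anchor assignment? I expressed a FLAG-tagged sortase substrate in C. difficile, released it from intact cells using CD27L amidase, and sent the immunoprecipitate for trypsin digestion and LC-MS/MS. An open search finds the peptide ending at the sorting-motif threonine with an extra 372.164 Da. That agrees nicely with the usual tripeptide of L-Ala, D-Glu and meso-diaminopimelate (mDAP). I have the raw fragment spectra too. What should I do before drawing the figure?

First, use the fragments to find which end of the stem holds the alanine. In your preparation it is probably last. CD27L digests of intact cells can yield stems lacking L-Ala despite the amidase annotation, and positions 2–4 have exactly the formula of positions 1–3.

Look for a 129.043 Da loss with y ions still shifted by 243.122 Da, meaning that Glu left from the N terminus while Ala stayed. Then look for an 89.048 Da loss, which indicates C-terminal Ala. Your tripeptide would instead give losses of 71.037 and 200.080 Da. Insist on several concordant ions that your protein's residues cannot account for.

Second, search for related trimmed forms at +301.127, +358.149 and +673.292 Da, even under the same chromatographic peak. The first two contain no alanine and would back up trimming.

Third, confirm attachment through mDAP using threonine-containing y ions at +172.085 Da.

If the spectra are inconclusive, draw D-Glu first and D-Ala last, labeled provisional. Evidence for this preference is narrow, so let clear fragments overrule it. Your legend should say that stereochemistry is inferred.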